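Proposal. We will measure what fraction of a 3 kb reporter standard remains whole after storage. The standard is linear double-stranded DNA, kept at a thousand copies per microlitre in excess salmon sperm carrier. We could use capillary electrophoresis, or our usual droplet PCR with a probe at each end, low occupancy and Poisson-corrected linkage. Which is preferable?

Review. Scoring molecules as whole when both ends appear together calls to mind a weakness of transcript assays. If a molecule must be converted before detection, incomplete conversion passes for breakage. Reverse transcription can do this in a tube or within droplets, and because labs' experience varies, anyone assaying RNA should check their workflow on material of known integrity.

That artefact requires a reverse transcriptase, and your assay has none. The stored DNA molecules themselves enter the droplets, where each short target is amplified directly. Nothing has to copy the stretch between them.

Electrophoresis, meanwhile, could not pick out so little standard beneath the carrier. Use the droplet assay as written, with its ordinary controls.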